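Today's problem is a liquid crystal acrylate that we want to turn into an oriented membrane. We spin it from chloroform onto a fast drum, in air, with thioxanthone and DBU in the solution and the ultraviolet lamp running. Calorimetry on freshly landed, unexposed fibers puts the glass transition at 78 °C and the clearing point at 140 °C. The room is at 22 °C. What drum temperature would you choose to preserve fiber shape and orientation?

Ordinarily we leave the drum unheated, and the flaw in that habit is that it can slow curing. This matters for oligomers with glass transitions below room temperature, which keep merging and relaxing until they gel. In air, a drum near 50 °C may help those. But look at our glass transition of 78 °C. Our fibers land as glass, so their shape and orientation are already held, with no race to crosslink. Go ahead and collect at room temperature, then inspect the membrane by electron microscopy and between crossed polarizers.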